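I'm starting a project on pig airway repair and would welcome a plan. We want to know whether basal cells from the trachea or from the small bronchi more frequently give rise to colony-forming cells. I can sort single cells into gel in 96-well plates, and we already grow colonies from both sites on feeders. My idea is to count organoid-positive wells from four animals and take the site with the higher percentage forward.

Before choosing a site, find out whether an organoid-negative well is really negative in your colony assay. With adult mouse mammary cells, looking misses about half the CD61+ luminal wells that contain colony-forming cells, yet few basal wells, which produces a false ranking. That hasn't been established for pig airway, and using four animals won't tell you whether it happens.

Set up pilot wells from both sites and write down what you see in each. Dissociate every one, including those showing nothing, and put each onto feeders separately. For each site, tabulate organoid present or absent against colonies present or absent. A good match for trachea tells you nothing certain about bronchi.

Keep a tally of wells with only one colony, which might be the original cell, still undivided. Summarize colonies per positive clone separately, allowing for dilution and showing medians and distributions.

If both tables match closely, go ahead with organoid counts. If the missed wells change the comparison, choose your site on the fraction of all assayed wells that give colonies after replating.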